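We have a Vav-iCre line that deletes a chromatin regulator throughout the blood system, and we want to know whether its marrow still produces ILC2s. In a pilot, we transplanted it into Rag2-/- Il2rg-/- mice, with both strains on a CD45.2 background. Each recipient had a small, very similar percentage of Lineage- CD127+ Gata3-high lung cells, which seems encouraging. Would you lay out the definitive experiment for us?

Your pilot is also compatible with a complete block. These hosts can have immature lung cells of their own that fit your gate, and a steady background would look just as reproducible. The first two steps matter most.

1. Measure what the host contributes. Run mutant-marrow, wild-type-marrow and no-marrow groups, conditioned alike and stained together. You can give two 200 cGy doses four hours apart, inject two million cells the next day, and harvest at six weeks. The background is known only from descriptive staining of unirradiated lungs and is not seen everywhere, so check your mice, and don't count on irradiation to remove it.

2. Tighten the gate. Take Lineage- CD127+ Gata3-high RORγt- cells and require both ST2 and CD25, which the host population lacks. This should leave almost nothing in no-marrow mice and an obvious population in wild-type recipients. Compare cells per lung as well as percentages.

3. Look for donor B or T cells, so that a failed graft is not mistaken for an ILC2 defect.

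4. Use CD45.1 hosts or a donor reporter if you can get them. That settles origin directly, although you must still show maturity.

5. Interpret ST2+ CD25+ cells well above the no-marrow level as donor ILC2s. Gata3-high cells without those markers might be host cells, stalled mutant cells, or mutant cells with altered marker expression. Call them inconclusive until a label or genotyping of sorted cells identifies them.

6. If you add CD45.1 competitor marrow, remember that mutant and CD45.2 host cells remain indistinguishable. Include a wild-type CD45.1 plus wild-type CD45.2 group with the same conditioning and harvest date, since CD45.2 marrow tends to pull ahead over time after irradiation. In each mouse's mature gate, divide CD45.2 by CD45.1 counts and marker intensities, and compare the mutant ratios with that group's.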